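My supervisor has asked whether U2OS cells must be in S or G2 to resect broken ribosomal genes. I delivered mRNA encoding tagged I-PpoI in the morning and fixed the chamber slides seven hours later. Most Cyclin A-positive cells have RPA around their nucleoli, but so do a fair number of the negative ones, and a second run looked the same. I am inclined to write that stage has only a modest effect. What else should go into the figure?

Your slides establish only that both populations can accumulate RPA within seven hours. They probably understate the effect of stage, because S/G2 cells respond within 2 hours and G1 cells begin catching up around hour 4.

Build the figure around the 1- and 2-hour points of a series fixed at 0, 1, 2, 4 and 6 hours. If you can afford just one, take 2 hours, when most nucleoli already have caps.

Stain for γH2AX and the tag to verify similar early cutting and expression in both populations. Define RPA positivity against catalytically dead I-PpoI, including both internal and peripheral nucleolar foci. Then graph the positive share of damaged cells over time for each Cyclin A class. Add panels testing for RPA2 Ser4/Ser8 phosphorylation and for loss of signal on MRE11 inhibition.

An early gap means that prompt resection depends on stage, even if the gap later shrinks. Present the G1 rise as a response seen after prolonged nuclease exposure. Its size varies between lines, and recutting remains an untested explanation.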